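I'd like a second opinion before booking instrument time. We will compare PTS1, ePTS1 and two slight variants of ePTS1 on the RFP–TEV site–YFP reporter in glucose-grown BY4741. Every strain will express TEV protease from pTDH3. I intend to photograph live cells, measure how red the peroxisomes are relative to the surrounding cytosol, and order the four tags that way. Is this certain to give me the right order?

You can rely on it for PTS1 against ePTS1, but it isn't guaranteed to separate the close variants. With protease this abundant, ePTS1 produces roughly tenfold greater RFP enrichment in peroxisomes than PTS1, a gap that lysate westerns miss entirely. Receptor binding, VioE sequestration and growth arrest from sequestering essential proteins all give the same order as the microscope. Resolution between very similar tags remains unproven.

Grow all four strains side by side, with no-protease controls, and collect confocal images using a 100× objective. For each strain, take B as mean peroxisomal RFP intensity over mean cytosolic intensity. Use PTS1 and ePTS1 as your reference points. Should you need the proportion imported ahead of cleavage, report Bv/(Bv + 1 − v) as an estimate, taking the peroxisomal volume share v as about 0.0085.

A western won't serve as a tiebreaker. Book the microscope, rank by B, and confirm the placing of the two variants with a protease-free assay such as VioE sequestration.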